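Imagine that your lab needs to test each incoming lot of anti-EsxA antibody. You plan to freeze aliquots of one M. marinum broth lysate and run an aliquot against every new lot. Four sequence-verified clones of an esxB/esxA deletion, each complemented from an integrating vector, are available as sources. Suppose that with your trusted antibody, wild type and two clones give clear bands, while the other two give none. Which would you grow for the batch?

Grow one of the two clones with a clear band. You may remember that a complement with no detectable EsxA in broth can still restore growth in Dictyostelium, so rejecting it on a blot is premature when you need an intracellular growth control. But look at what we are freezing. The broth lysate is itself the reagent, and it must contain enough EsxA to test an antibody. No infection result could change that. Pass over the blank clones, confirm the band in your finished batch beside deletion lysate, and freeze the aliquots.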